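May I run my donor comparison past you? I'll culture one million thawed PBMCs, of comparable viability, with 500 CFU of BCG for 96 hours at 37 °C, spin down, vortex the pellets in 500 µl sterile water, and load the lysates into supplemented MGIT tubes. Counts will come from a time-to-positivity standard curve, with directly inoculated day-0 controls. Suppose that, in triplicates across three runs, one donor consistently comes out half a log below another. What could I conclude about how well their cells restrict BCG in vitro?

If this comparison misled you despite good controls, I would look first at the harvest. Your day-0 controls and standard curve use bacteria that never pass through cells, pelleting or water, so neither would reveal a donor-dependent loss there.

Water and vortexing could leave some BCG inside cells, or injure those released. However, half a log is about threefold, so you would have to miss roughly 70% of one donor's bacteria, beyond any loss shared by both, in every run. The mycobacterial envelope tolerates brief exposure to water very well. You are also loading the lysate, debris included, so BCG in unlysed cells still reaches the tube, where those cells will not last long in broth. At a rough doubling time of a day, trapping would have to delay growth by well over a day for just one donor. That is unlikely with identical handling and comparable viability.

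Working back one more step, you could lose extracellular BCG with the supernatant, making a donor with poor uptake look restrictive. A spin hard enough to pellet bacteria collects both free and cell-associated BCG, though, and accidentally aspirating part of a pellet would tend to produce scatter. With an ordinary bacterial spin, I wouldn't expect a repeatable threefold bias.

You could reasonably conclude that the lower donor's PBMCs control BCG better in this assay, leaving about a third as much viable BCG after 96 hours. Report the difference as log10 CFU equivalents relative to each run's day-0 control. A count above the inoculum means less net growth, while one clearly below it suggests net killing, allowing for harvest losses. The result describes the whole PBMC mixture, including its proportion of monocytes, so it doesn't establish greater activity per cell or protection in vivo. I would keep the water lysis as planned.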